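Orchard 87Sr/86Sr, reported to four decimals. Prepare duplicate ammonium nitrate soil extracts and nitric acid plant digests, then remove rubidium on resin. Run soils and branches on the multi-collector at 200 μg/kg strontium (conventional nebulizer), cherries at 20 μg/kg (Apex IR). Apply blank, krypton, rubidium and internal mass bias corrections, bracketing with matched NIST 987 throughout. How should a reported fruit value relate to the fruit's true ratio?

My first question is whether tenfold less strontium leaves the cherries short of signal. The Apex typically gains roughly four- to tenfold in sensitivity, so I'd still expect volts of 88Sr and precision of a few units in the fifth decimal. Krypton stays correctable at that signal, while internal normalisation and matched standards handle the different mass bias.

Blank matters more at 20 μg/kg, since the Apex boosts it too. If blank and carryover contribute roughly 0.02 μg/kg, that's 0.1% of the strontium. With a ratio differing by 0.005, the shift is 0.000005 before correction. I'd need about 2% uncorrected contamination to move the result by 0.0001.

I also wonder about the separation, because cherries are rich in potassium and rubidium relative to strontium. Both are weakly retained on strontium resin and wash out at ordinary loads. Even a residual Rb/Sr of 0.001 adds about 0.003 to the raw ratio, and a correction good to roughly 1% leaves only 0.00003.

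I therefore expect the reported fruit value to match its true, conventionally normalised ratio to within about 0.0001, with no meaningful offset from the lower concentration or the Apex. It can be compared directly with the soils and branches.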